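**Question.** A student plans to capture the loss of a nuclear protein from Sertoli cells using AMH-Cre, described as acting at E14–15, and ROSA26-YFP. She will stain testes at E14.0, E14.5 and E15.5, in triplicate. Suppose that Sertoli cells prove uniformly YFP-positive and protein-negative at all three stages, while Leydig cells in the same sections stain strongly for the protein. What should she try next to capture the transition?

**Model answer.** A failed antibody is the natural first thought, but the stained Leydig cells exclude it.

The sampling window was placed around a date inherited from earlier work. A date of detection is an upper bound on onset, because nobody sees an event at stages they did not examine, and RNA and protein survive for a time after their gene is excised. A window built on it can open after everything is over.

Her uniform sections would fit that explanation. Closer spacing within E14–15 would waste litters, and calling the loss instantaneous would be wrong.

AMH-Cre can activate the reporter in essentially all Sertoli cells by E12.5, with protein loss about a day later. Because results vary between laboratories, she should test this by collecting E11.5, E12.5 and E13.5, sexing the E11.5 embryos by PCR. Cre-positive reporter embryos with wild-type target alleles should confirm that Sertoli cells normally contain the protein. She should score labeling and protein loss separately, and give each as an interval between stages. E11.5 is not a proven negative, so if it is labeled she must go earlier.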